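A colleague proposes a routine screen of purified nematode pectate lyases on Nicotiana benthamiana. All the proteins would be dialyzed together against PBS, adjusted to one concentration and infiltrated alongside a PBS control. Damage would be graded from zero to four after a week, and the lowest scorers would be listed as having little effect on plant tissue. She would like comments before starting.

A leaf damage score belongs to an enzyme and its buffer together. An acid-preferring nematode pectate lyase can macerate N. benthamiana within hours at pH 3.8 while barely discoloring it in PBS. An alkali-preferring one can also cause stronger necrosis at pH 8.8 than in PBS. Her list of low scorers could thus include a highly destructive protein, and the PBS control would give no warning. I recommend these revisions.

First, she should locate every optimum. Each reaction combines 10 µL of enzyme (0.1 to 1 mg/mL) with 190 µL of 50 mM buffer holding 0.2% polygalacturonic acid and 0.1 mM CaCl2. The series is acetate (pH 3.8, 4.5, 5.8), Tris (6.8, 7.4) and glycine (8.8, 9.0, 10.0). Reactions run for 30 minutes at 45 °C, are stopped with 300 µL of 0.03 M phosphoric acid, and are read at 235 nm against corresponding blanks without enzyme.

Second, she should dialyze the proteins separately, each against a phosphate-free buffer near its optimum. This is the change that matters most.

Third, she should infiltrate 0.3 to 0.5 mg/mL next to the relevant buffer alone, and grade at five hours and two days as well as at a week. Each grade should appear with its buffer, since it remains an open question whether this design orders enzymes more accurately.

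Her wish for one common buffer is understandable, and she can test a phosphate-free candidate. She would take the two enzymes with the most extreme optima, one at each end, and infiltrate each in both the candidate and its optimal buffer. Amounts must be equal and nonsaturating, salt and calcium must match, and each buffer needs its own control patch. Clear, similar damage in both buffers for both enzymes, judged at the same three times, would justify sharing.

Unless a candidate passes that test, the screen should go ahead with individual buffers.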